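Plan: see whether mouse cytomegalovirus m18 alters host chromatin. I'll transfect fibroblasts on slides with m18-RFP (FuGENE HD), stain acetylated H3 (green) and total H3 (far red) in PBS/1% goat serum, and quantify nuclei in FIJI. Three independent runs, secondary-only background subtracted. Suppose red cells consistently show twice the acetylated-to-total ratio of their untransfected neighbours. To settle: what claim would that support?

The signal begins as acetyl groups on nuclear H3, continually added and removed until fixation. Transfection stress could shift that balance, and transfection favours recently divided cells. However, the neighbours share the reagent and medium, and dividing by total H3 largely corrects for chromatin content. Plasmid uptake or RFP would have to double acetylation across the nucleus, a change more typical of deacetylase inhibition than of reporter expression. Histones assembled on plasmid should add little beside those on the whole genome.

Fixation then holds chromatin-bound H3 in place, and any soluble histone washed away is a small fraction. Both populations meet the same antibodies on the same slide, so staining losses should largely cancel.

At imaging, RFP light could enter either measurement channel, which secondary-only subtraction would not necessarily correct. Leakage into far red would lower the ratio. Some RFPs also have a green-emitting form, but this would have to rival the entire acetyl-H3 stain to double the ratio. That is unlikely with such an abundant target and ordinary filters, and it would be visible in red cells on a transfected secondary-only slide. Finally, FIJI averages over each nucleus, leaving behind any information about which loci changed.

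The result would support the claim that expressing m18-RFP raises bulk H3 acetylation in fibroblasts, about twofold by immunofluorescence, without other viral proteins. An RFP-only well would confirm the attribution to m18 and should read close to its neighbours. Direct action on chromatin, the genes affected and the effect during infection would remain open.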